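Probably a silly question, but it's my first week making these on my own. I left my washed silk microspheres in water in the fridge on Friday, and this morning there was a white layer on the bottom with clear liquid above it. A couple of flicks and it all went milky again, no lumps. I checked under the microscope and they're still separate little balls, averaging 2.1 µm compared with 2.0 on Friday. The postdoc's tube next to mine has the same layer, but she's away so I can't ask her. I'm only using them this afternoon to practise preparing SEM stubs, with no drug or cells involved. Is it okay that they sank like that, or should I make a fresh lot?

Yes, that's completely normal, and there's no need for a fresh lot. Silk is denser than water, so 2 µm spheres will settle over a weekend. They redispersed easily, are still separate and are essentially the same size, so you've already done the right checks.

This afternoon, flick the tube just before sampling. Put about 5 µl on a piece of silicon wafer or coverslip stuck to the stub with carbon tape, let it dry fully, then sputter coat. Try tenfold and hundredfold dilutions in water too, since a milky suspension tends to dry into a pile and you'll want some spheres lying on their own.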